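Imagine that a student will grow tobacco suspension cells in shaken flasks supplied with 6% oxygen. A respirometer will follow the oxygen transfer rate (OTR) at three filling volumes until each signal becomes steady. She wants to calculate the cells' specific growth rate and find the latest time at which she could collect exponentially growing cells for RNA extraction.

Question 1. Why shouldn't she assume that exponential growth lasts until the signal is steady?

OTR can keep rising after it has stopped rising exponentially. Methylococcus capsulatus on oxygen-poor gas slows hours before its plateau, for reasons still undetermined. Whether plant cells at 6% oxygen do so is unknown, so she must look. If they do, the assumption would give a late harvest and an underestimated rate.

Question 2. What can the three volumes tell her?

They test whether oxygen transfer sets the plateau. After aligning the exponential phases, she should see whether larger fills slow earlier and finish lower, near ceilings calculated as the transfer coefficient times oxygen saturation for her gas. A rounded curve alone is no proof of nutrient shortage.

Question 3. How should she choose her fit and harvest time?

She should plot ln(OTR) against time. If it stays straight up to a sharp corner, no allowance is necessary. Otherwise, she should take the slope of the first straight rise alone and collect her cells before that line begins to bend.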